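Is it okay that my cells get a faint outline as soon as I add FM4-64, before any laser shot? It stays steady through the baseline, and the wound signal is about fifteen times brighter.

Yes, that's exactly what you should see. FM4-64 is barely fluorescent in water and lights up when it enters the outer leaflet of the plasma membrane, so intact cells get a faint outline almost immediately. Wounding lets it reach the much larger pool of internal membranes. A steady baseline and a fifteenfold increase give you plenty of range, so I'd keep your dye concentration and settings as they are.

For analysis, subtract the background from a cell-free area, then subtract each cell's average pre-wound signal in the same region you use for the wound. You can also divide by that baseline, but a very faint one makes the ratio noisy, so the plain increase is often steadier when imaging settings are fixed. Make sure your brightest wounds stay below saturation, since poorly repairing cells will go higher than controls.

Leave the dye in the bath during recording and keep the time in dye similar between dishes. Endocytosis gradually labels internal vesicles, so move to a fresh dish when those become noticeable in the baseline.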